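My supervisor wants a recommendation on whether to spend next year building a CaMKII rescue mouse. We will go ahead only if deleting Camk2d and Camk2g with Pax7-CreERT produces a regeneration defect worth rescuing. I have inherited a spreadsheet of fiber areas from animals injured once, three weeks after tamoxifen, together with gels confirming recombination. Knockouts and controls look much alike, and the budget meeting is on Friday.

Cancelling would make sense if these muscles had regenerated without CaMKII, but nothing in the folder shows that. Dormant satellite cells may retain the protein three months after losing the genes, and the original fibers never lost the genes at all. A flat result could therefore arise whether or not CaMKII matters. On Friday I will ask to defer the decision for an 18-week experiment in which one repair dilutes the old protein and a second provides the answer.

I will enroll four-week-old knockouts and controls, including mice with Cre alone, since starting older would mean piloting the dosing. All receive six straight days of tamoxifen and weekly doses up to week 8, when I give the depleting cardiotoxin injury.

After eight weeks of healing, extra animals will supply myoblasts from the injured muscle for a western against controls. No recommendation is safe without that blot. Should CaMKII remain, I will check for escape from recombination and for fibroblasts before going on. I will also score nuclei per myotube in culture, looking for cells that stall at two or three, and section muscles for fiber size and Pax7 counts to see what the first round left behind.

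Once the protein is gone, the main cohort gets a second injury in the same muscle. Whole-section fiber areas 14 days later will be the deciding data. I will budget six to eight mice per group for this, because a real deficit may be little more than a tenth.

Smaller fibers would support the rescue project, though not a construct confined to stem cells, as CaMKII probably works in growing myotubes. A precise null result with verified depletion would argue for dropping it. I must also say that persistence is thinly documented and the advantage over one injury has not been directly tested. A blot of fresh satellite cells three weeks after tamoxifen would check my explanation for the spreadsheet.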